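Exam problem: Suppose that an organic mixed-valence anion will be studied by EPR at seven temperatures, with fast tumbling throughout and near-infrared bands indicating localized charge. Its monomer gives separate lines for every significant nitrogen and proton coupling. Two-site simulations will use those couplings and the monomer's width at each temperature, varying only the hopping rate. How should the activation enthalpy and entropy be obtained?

Answer: Both depend on rates fitted with a width held constant, and a mistaken constant can bias everything estimated around it. The danger arises when that width hides couplings. In porphyrin dimers, hopping averages unresolved protons, so retaining the monomer's apparent width probably makes rates too high, however well halved nitrogen couplings seem to fit.

Here every significant coupling is resolved and already takes part in the simulated exchange. The monomer's width is thus the residual width that the model requires, and ENDOR is unnecessary.

Fit the seven rates as planned, and plot ln(k/T) against 1/T, weighting the points by their uncertainties. The activation enthalpy is −R times the slope. Taking a transmission coefficient of one, the entropy is R times the difference between the intercept and ln(kB/h).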